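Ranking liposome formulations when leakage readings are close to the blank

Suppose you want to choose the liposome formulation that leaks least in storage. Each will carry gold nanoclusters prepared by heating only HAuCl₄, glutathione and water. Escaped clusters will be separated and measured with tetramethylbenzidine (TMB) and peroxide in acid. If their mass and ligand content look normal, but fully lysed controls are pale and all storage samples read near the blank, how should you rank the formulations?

Do not rank them yet, because such a weak reporter can hide substantial leakage.

Check the synthesis first. Without base, the clusters grow at about pH 2 and have roughly a thirtieth of the TMB activity of those grown at pH 10. Mass and ligand content do not show this difference, and it persists after release from liposomes.

Remake the reporter at pH 10 from 100 µL of 20 mM HAuCl₄, 736 µL of water, 150 µL of 20 mM glutathione and 14 µL of 1 M NaOH. After 24 hours at 70 °C and 500 rpm, exchange it three times into Dulbecco's phosphate-buffered saline on 10 kDa filters, filter at 0.22 µm and reload the liposomes. Keep the readout at pH 3, with 1 M H₂O₂ and detection at 652 nm.

Using initial rates in the linear range, calculate leakage as (stored − fresh)/(lysed − fresh). If lysed controls remain pale, check loading by gold content. Once they stand well above the blank, choose the formulation with the lowest leakage.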